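Pink colonies on a plate from irradiated soil may be *Deinococcus*, a bacterium that can outlast doses intended to sterilize. Someone measuring an added strain by total colony counts would include such survivors and overestimate its growth.

Mammary cell tracing has a related hazard. A drug-controlled labelling system can mark cells in pregnant mice that never received the drug, probably through leak, suggesting an ancestry those cells don't have. Each method overlooks a source of signal believed to be shut down.

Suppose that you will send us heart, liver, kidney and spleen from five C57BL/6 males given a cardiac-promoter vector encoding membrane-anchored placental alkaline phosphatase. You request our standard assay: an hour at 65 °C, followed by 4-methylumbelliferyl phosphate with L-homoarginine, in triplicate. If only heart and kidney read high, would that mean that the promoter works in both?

The source believed shut down here is endogenous phosphatase. Like the soil survivors, it can withstand the treatment, and like the stray labelling, it shows up in a particular setting. That setting is kidney, which can read high without any reporter. Quiet liver and spleen therefore offer no reassurance, and your promoter could be wrongly labelled nonspecific.

We would flag the kidney value as probable background. To resolve it, submit matching organs from several vehicle-treated mice, and fix part of each organ for staining beside a known positive. We will subtract the protein-normalized vehicle mean, and assign kidney activity to the reporter only if an excess remains and staining or reporter mRNA confirms it.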